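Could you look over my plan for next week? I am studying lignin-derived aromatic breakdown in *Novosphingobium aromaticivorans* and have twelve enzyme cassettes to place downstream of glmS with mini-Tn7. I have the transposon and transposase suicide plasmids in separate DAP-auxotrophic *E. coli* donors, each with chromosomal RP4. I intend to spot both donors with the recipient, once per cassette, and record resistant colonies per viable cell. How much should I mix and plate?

Add a fourth strain to every spot: a DAP-auxotrophic *E. coli* carrying an RP4 helper such as pEVS104. With only your two donors, yields in this species can swing by orders of magnitude, so some cassettes could give nothing. The helper improves recovery despite duplicating the donors' transfer genes, and nobody knows why.

Wash the cultures and bring each to OD600 3. Combine 1 mL recipient with 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet at 4,000 × g, spot on antibiotic-free DAP agar, and leave for four hours at 30°C.

Resuspend in 1 mL, then spread dilutions and the concentrated remainder on selective agar lacking DAP. Count recipients on plates with neither antibiotic nor DAP, and divide resistant CFU by total recipient CFU. Verify junctions by PCR.

The evidence is limited, so run one cassette with and without helper to see your own gain. Supplying tnsABCD beforehand from a curable plasmid helps substantially in *Rhodobacter sphaeroides*, but treat that as an untested fallback in your organism.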